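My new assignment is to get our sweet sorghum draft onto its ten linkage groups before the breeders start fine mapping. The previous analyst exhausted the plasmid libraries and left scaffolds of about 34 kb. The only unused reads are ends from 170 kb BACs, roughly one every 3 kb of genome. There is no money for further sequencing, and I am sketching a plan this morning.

First I will join neighboring scaffolds using an independent draft of a close, collinear sorghum cultivar. Fragmentation is tolerable because our breakpoints should mostly differ. After aligning, I will look for scaffolds uniquely anchored in a row on one of its pieces, keep doubly supported joins, and inherit their order and orientation with none of its nucleotides.

The BACs must wait until then. Their density is tempting, but at five times our scaffold length they leapfrog neighbors and can build intertwined, bloated chains. Afterward I will check total span against genome size and marker order against the map.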